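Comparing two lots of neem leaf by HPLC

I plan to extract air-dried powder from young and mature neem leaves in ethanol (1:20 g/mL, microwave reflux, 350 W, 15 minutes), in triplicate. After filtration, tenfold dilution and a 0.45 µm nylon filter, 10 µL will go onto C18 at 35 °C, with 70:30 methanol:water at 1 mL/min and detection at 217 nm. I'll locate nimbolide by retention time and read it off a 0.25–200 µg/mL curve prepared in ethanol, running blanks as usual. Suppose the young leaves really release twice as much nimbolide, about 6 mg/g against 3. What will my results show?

Your 1:20 extraction would give 300 and 150 µg/mL, or 30 and 15 µg/mL after dilution, both comfortably within the curve. The question is whether anything between flask and detector distorts them.

Hot ethanol could in principle attack nimbolide's lactone, but fifteen minutes without added acid or base is fairly mild, and reflux limits evaporation. Nylon can bind phenolics and hydrophobic compounds, especially from water, but neutral nimbolide in ethanol has little reason to stick. Even an equal fractional loss from both lots would preserve the ratio. Keep ethanol as the diluent and discard the first few drops of filtrate.

Ethanol is also a stronger eluent than your mobile phase, so it can broaden early peaks. At 10 µL on a conventional analytical column, that should be modest, shared by the standards and of little consequence for area. Methanol absorbs somewhat at 217 nm, but in an isocratic run this gives a steady background.

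The most credible concern is what else the ethanol extracts. Other limonoids absorb at 217 nm, and neither retention time nor a solvent blank would reveal one under your peak. However, UV detection has no equivalent of ion suppression, so interference essentially requires overlap. Sugars and most flavonoid glycosides should elute early, while chlorophylls are retained much longer and need an occasional column wash. At 3 to 6 mg/g, nimbolide should be a prominent peak. An overlap equivalent to 0.3 mg/g in both lots would only reduce the ratio to 1.9, and reaching 1.5 would take an interferent as large as the mature leaves' entire nimbolide peak. Comparing one extract of each lot at a lower methanol percentage would check for that.

You should see about twice the peak area for young leaves, reading near 30 versus 15 µg/mL and converting back to roughly 6 versus 3 mg/g of air-dried powder.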